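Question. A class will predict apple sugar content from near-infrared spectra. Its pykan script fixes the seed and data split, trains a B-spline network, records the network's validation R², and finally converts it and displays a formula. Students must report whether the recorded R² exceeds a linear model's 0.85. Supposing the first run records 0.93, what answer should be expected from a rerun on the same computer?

Model answer. The script ends by selecting among competing functions, the kind of operation that can turn minute numerical differences into large ones. Probably for that reason, pykan's formulas can vary from accurate to useless between identical runs.

To affect a conclusion, though, that variation must come before the quantity being judged. Here R² belongs to the network and is recorded before conversion begins. The displayed formula may well change, but it cannot alter that number.

Seeded training on the same computer should reproduce the score to many decimal places, far inside the margin of 0.08. Students should expect 0.93 again, run the script as written, and report that the network beats the linear model on this split.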